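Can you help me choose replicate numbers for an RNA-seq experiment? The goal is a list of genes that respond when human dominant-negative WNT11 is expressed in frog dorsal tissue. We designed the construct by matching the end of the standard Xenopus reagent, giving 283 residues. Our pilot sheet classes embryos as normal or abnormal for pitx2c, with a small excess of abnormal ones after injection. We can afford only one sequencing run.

Settle the construct first, because extra replicates cannot repair a poor inhibitor. The frog endpoint suits human WNT11 badly. Ending at 271 generally gives more protein and stronger inhibition, although frog Wnt11b loses potency when similarly shortened.

Test 271, 283 and an adjacent stop, without tails, at one mRNA dose beside full-length and frog controls. Measure the human proteins against a loading control using a shared epitope. Split "abnormal" into absent, bilateral and right-sided pitx2c, since absence indicates inhibition and bilateral expression suggests overactivation. Select an abundant construct that increases absence, and plan replication from a fresh pilot with it.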